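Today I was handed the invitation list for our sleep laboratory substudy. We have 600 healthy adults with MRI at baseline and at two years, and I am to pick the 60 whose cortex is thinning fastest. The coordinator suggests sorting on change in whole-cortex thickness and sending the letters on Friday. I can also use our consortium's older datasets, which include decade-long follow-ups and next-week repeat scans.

The list is only useful if observed change puts people in roughly their true order. The whole-cortex figure feels safe because it is so repeatable, but averaging also flattens the differences in thinning that I am selecting on. I should expect it to sort people little better than a typical region would.

Before any letters go out, I need two numbers from longitudinally processed data. Comparable adults with four or more visits across the decade will give me S, the variance of their yearly percentage slopes after removing age curves, sex and scanner effects. The next-week repeats give me E, half the variance of the paired percentage differences. Our own spread of slopes can't substitute for S, since it is mostly noise.

Our reliability is then S/(S + E/2). I'll swap source datasets before believing that any region does better.

If it comes out near 0.2, my chosen 60 will truly differ from average by only about a fifth of their apparent excess. Many would be ordinary agers. In that case, I'll recommend selecting after a year-six scan.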